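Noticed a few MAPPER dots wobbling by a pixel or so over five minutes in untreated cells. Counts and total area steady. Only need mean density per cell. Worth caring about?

No. A pixel or so over five minutes is consistent with normal junction movement, localization noise or slight stage drift. With counts and total area steady, it won't meaningfully affect mean density, and you don't need tracking or registration.

Count puncta with the same detection settings throughout and divide by the cell's footprint area. Use one frame or average the counts from several to get one value per cell. Just avoid counting on a maximum projection over time, which can merge neighboring dots.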